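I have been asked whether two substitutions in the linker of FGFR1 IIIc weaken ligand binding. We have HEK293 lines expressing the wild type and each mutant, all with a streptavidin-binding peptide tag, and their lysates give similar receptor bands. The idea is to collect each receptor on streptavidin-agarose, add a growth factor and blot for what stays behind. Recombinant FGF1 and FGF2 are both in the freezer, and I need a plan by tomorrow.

I will thaw the FGF2. FGF1 is less basic and looks like the cleaner option, but it can stick strongly to streptavidin-agarose itself. Boiling would release that material along with the receptor-bound ligand, making a defective mutant resemble wild type. The evidence for this sticking is limited, so I will check background on our own resin.

After capturing and washing the receptors, I will add 5 µg FGF2 per sample for an hour at 4°C, treating an equal volume of empty beads identically. I will wash with lysis buffer containing 0.3% Nonidet P-40, follow with PBS, elute in Laemmli buffer and blot for FGF2 and FGFR1.

The empty beads must hold much less ligand than the wild-type beads, because subtraction cannot rescue a signal that is mostly background. If they do, binding is (ligand on receptor beads − ligand on empty beads) / captured receptor.

Should the mutants look normal, I will lower the dose before claiming equal affinity, since this much FGF2 could saturate all three receptors.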